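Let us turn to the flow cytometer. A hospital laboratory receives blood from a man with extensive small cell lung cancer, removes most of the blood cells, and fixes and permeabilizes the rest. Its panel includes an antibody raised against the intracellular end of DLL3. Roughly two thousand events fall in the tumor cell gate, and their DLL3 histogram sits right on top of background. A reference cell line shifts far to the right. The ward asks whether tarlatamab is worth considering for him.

Most of you would acquire more events, recheck the reference line, and call him negative. But you would only be measuring the same epitope more precisely. This antibody sees the tail inside the cell, and tarlatamab grips the domain outside. Altered splicing can apparently change the first while sparing the second, so a tumor that looks blank may still respond. Your reference line cannot warn you, because it does not report his splicing.

So write "cytoplasmic epitope not detected, drug binding undetermined." Then run another pretreatment aliquot, unpermeabilized, with a validated extracellular antibody, ideally one sharing the drug's epitope. Collect tumor cells for RNA as well, and amplify and sequence the region encoding the tail alongside your positive line.

If the surface stains and the tail is spliced differently, you have support for a false negative. If neither domain stains and transcript is scarce, you have support for low expression in those cells.

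The mechanism is unproven, and these checks lack clinical validation. Low staining generally bodes poorly, but that histogram alone should never rule out treatment.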